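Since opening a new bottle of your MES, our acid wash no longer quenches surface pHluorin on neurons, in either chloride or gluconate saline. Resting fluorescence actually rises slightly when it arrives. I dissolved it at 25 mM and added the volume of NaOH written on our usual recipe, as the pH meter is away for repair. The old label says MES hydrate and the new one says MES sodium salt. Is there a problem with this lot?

The lot is very probably fine, but the two bottles contain different forms of MES. The hydrate is the free acid, which needs NaOH to reach pH 5.5. The sodium salt is already the basic form, so adding NaOH made your wash alkaline, possibly above pH 10. Surface pHluorin is not fully bright at pH 7.4, which explains the small rise.

A drop on pH paper will confirm this. Discard both batches, and don't collect further data from the exposed coverslips.

The simplest fix is to borrow or order MES free acid and follow your usual recipe, checking the formula weight for water content. At 25 mM, it takes roughly 5 mL of 1 M NaOH per litre to reach pH 5.5.

To use the new bottle, weigh 5.43 g per litre, omit the NaOH, and add about 20 mL of 1 M HCl before making up to volume. Reduce the NaCl by 20 mM to keep sodium, chloride and osmolality close to the original. That works for the chloride saline, but would put an unwanted 20 mM chloride into the gluconate version. For that one, use the free acid, or titrate with methanesulfonic acid and reduce the sodium gluconate by 20 mM. Gluconate buffers slightly at this pH, so expect to need a little more acid.

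These volumes are calculated starting points, so add the last portion gradually and check the finished saline with narrow-range strips or a neighbour's meter. Anything from pH 5.3 to 5.6 should quench well. On a fresh coverslip, resting fluorescence should drop as soon as the wash arrives and recover on washout. If the pH is right but the quench is weak, check delivery to the field with a little dye.

It's worth writing "MES free acid" and the target pH on the recipe, since the same trap exists with HEPES and its sodium salt.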